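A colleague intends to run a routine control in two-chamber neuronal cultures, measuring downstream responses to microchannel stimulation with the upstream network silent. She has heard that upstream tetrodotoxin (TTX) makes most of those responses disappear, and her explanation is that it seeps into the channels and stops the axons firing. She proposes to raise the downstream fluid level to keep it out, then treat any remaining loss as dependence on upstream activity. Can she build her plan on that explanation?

Her explanation is the likely one, but it is not established, and her remedy falls short. Around ninety percent of responses disappear even with counterflow, while the downstream spontaneous rate looks normal. That expectation applies to dense embryonic mouse hippocampal cultures about three months old in asymmetric chips, and such mature networks might instead need upstream bursts to respond. Her design cannot separate the two causes.

A better default is 50 µM CPP plus CNQX upstream, since blocking glutamate receptors leaves axons excitable. At three to seven weeks, this eliminates upstream responses and largely preserves downstream evoked spiking. The contrast with TTX is imperfect, because both the ages and the measures differ.

Since she wants to assign a cause, she should count both network responses and spikes in one culture at baseline, after sham exchange, under upstream antagonists, and with TTX added on top, keeping the downstream fluid 2 mm higher. Loss confined to the last stage favors the antagonists, whereas loss under antagonists suggests leakage or a need for upstream bursts. She should replace her TTX-only control with this sequence.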